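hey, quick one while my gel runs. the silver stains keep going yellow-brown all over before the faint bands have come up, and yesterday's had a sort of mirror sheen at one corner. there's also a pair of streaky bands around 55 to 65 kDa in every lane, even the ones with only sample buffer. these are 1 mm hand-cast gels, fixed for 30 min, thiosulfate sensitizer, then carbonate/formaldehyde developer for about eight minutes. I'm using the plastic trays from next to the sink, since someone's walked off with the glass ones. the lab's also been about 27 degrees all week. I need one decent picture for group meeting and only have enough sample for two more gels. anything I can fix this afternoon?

Yes, most of this is fixable today. The yellow-brown background is probably warm developer working too fast, and the mirror sheen points to dirty trays or leftover silver. The 55 to 65 kDa pair is almost certainly keratin, most likely in your sample buffer or reducing agent.

Borrow a glass dish or use a brand-new plastic box, rinse it well with ultrapure water, and use a separate one for developing. Make the developer fresh and cool it to about 15 to 20°C. A good starting mix is 2% sodium carbonate with 40 µL of 37% formaldehyde per 100 mL. Adding 2 mL of your sensitizer per 100 mL, assuming it's 0.02% thiosulfate, helps hold back the background.

Give the gel that's running two 30 minute changes of fixative and at least three 10 minute water washes, since leftover SDS and glycine add background too. Sensitize for one minute in fresh 0.02% thiosulfate, rinse twice for a minute, then give it 20 minutes in cold 0.1% silver nitrate. Rinse twice for 30 seconds and develop with rocking, keeping it fully submerged. Replace the developer as soon as it yellows, and have 5% acetic acid ready so you can stop by eye. Take pictures as it develops, in case you overshoot.

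Any keratin is already in this gel, so just label it for group meeting. For the next one, use fresh sample buffer, reducing agent and running buffer, clean the plates and comb with gloves on, and flush the wells. Before spending more sample, run old and new buffer blanks beside some heavily diluted marker. Bands only in the old blank convict the buffer, while bands in both suggest the gel reagents or handling. Samples already in contaminated buffer will keep them.

If today's gel still goes brown, clear it in freshly mixed 15 mM potassium ferricyanide and 50 mM thiosulfate, after washing out the acid stop. Wash until colorless and restain from the sensitizer step, which costs you no sample.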